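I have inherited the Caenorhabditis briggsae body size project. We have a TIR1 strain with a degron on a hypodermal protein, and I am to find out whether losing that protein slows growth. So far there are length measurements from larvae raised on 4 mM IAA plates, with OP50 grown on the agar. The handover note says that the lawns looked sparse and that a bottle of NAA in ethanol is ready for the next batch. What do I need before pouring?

I shouldn't count on that bottle. Near 4 mM, both ethanol-dissolved acids support poorer lawns than the potassium salt, K-NAA, in water, so short worms might just be underfed. Form and solvent are variables even when the active ion is identical. The lawn evidence is thin, so I'll compare identically seeded plates myself.

I can't simply swap, either, because K-NAA and IAA can give different phenotypes in C. elegans, and neither reliably wins. I'll measure length on both, including untagged worms, with plain controls for K-NAA and ethanol-matched controls for IAA, before believing a small or absent effect.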